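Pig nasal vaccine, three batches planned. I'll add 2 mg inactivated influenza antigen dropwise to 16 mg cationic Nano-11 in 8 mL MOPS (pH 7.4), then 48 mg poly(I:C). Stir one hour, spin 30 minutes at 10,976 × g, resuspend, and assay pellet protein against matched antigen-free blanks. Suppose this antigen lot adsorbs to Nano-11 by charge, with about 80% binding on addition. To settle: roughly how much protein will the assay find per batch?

Binding of 80% would put 1.6 mg of protein on the particles, but that describes the mixture before poly(I:C) is added. MOPS competes little for charged sites. Poly(I:C), however, is a long, densely charged polyanion that binds the same cationic groups that hold the antigen.

The amounts make this competition serious. At roughly 340 g per mole of nucleotide, 48 mg supplies about 140 µmol of phosphate. The 16 mg of Nano-11 contains under 100 µmol of glucose units, only some carrying a cationic group, so phosphate is probably in severalfold excess. Adding antigen first would protect it only if binding were practically irreversible. Multipoint attachment may retain some, but an hour of stirring gives the RNA ample opportunity to coat the particles, reverse their charge and displace antigen. Antigen-free blanks correct for assay background but cannot reveal this loss.

The spin adds a second uncertainty. Small, overcharged particles may pellet incompletely at about 11,000 × g, lowering recovery further. Conversely, whole virions or aggregates can partly sediment without any carrier, so some pellet protein may be unbound.

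The assay will most likely find well under 1.6 mg per batch, as a rough estimate a few tenths of a milligram, with much of the antigen in the supernatant. The exact amount needs a test. Before making three batches, a small pilot should measure pellet and supernatant protein with and without poly(I:C), alongside antigen spun alone. If displacement is confirmed, poly(I:C) should be reduced until the particles stay positive, or given separately.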